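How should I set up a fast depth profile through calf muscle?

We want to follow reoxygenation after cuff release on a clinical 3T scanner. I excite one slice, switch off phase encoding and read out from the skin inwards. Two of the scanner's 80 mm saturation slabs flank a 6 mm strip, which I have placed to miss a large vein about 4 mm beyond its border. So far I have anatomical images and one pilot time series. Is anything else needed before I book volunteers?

Best answer: Measure the strip, because it may include that vein. A slab's transition width scales roughly as thickness divided by the pulse's time-bandwidth product. Thick slabs therefore leave signal well inside their drawn borders, and without phase encoding it all enters your profile.

Turn phase encoding on, keep your dynamic timing and acquire an unsaturated reference. For thickness T and signed gap G, centre the slabs at ±(T + G)/2. Begin at +6 or +7 mm and step down. Continue into negative gaps, where the slabs overlap, only while enough centre signal remains.

At each setting, average about ten cross-strip profiles. Record full width at half maximum (FWHM), retained centre signal, and the fractions of signal outside the FWHM and outside your intended 6 mm. Keep the narrowest setting with adequate temporal SNR, and report its measured width.

In 7T brain work, some set-ups give roughly 7–9 mm at +4 mm, while others need overlap, so calibrate locally. If narrowing costs too much signal, program thin, sharp inner bands with thick outer bands.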